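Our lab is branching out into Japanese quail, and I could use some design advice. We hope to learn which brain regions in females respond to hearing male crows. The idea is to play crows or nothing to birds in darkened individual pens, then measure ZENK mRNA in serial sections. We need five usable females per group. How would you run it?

I would build it around video of what the females do. In songbirds, playback can provoke hopping in darkness, and hopping induces ZENK, so movement areas can be mistaken for auditory ones. Movement also induces it in doves, parrots and hummingbirds, and probably in birds generally. Whether crows stir your quail needs checking.

Film about eight females under infrared for matched 30-minute periods with and without crows, and tally movements blind. If they move equally, match or adjust for movement. If crows change it, divide five by the fraction staying still to estimate how many listeners you need.

For the main sessions, use normal waking hours, 2–3 hours of dark settling, and then 30 minutes of crows or silence, still in darkness. Film everyone, and apply one stillness criterion before viewing sections. Keep movers for a separate analysis, remembering that the still females may be less responsive.

Call a region hearing-responsive when awake, still listeners exceed awake, still controls. For anything seen only in movers, add a movement-only group before naming its function.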